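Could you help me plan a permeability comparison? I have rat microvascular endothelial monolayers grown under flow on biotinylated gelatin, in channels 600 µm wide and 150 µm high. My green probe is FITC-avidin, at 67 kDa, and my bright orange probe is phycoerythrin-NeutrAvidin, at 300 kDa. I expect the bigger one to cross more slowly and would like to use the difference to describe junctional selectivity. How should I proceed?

The signal in this assay arises when tracer crosses the monolayer and binds the biotin underneath. Bound tracer accumulates, so the rate of brightening reports flux by whatever paths are available. Size becomes misleading when probes take different paths, as with polymer-coated streptavidin quantum dots, which appear to cross cell bodies and can outpace much smaller proteins. Both of your probes are proteins that use junctions, so your ranking is appropriate. Expect avidin to be faster, by very roughly threefold.

1. Start with channels containing no cells. Make sure each probe's brightness scales linearly with concentration and that the gelatin can bind much more than a run will supply.
2. Fill the cell-lined channels with about 0.1 µM probe in 1% albumin, and measure the luminal signal, I₀.
3. Every two minutes, briefly wash out free probe and image the bound signal, I. Continue for about twenty minutes.
4. Fit a straight line against time in seconds and calculate P = (dI/dt)(V/A)/I₀, taking both signals as amounts in one segment. With width a and height b, V/A = ab/[2(a+b)], which is 0.006 cm for your channels.
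5. Once the baseline is recorded, add 10 nM platelet-activating factor to make leak sites visible. Compare the deposits with cell outlines and nuclei. Avidin should trace the junctions generally, while the larger conjugate should concentrate where three cells meet.

Report both baseline permeabilities and their ratio as your description of size selectivity. Part of the difference reflects the larger protein's slower free diffusion, so allow for that if you go on to estimate pore dimensions. Use your measured ratio, because the exact value depends on the culture. If a treatment raises both permeabilities and brightens the cell borders, you can read that in the usual way, as junctional opening.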